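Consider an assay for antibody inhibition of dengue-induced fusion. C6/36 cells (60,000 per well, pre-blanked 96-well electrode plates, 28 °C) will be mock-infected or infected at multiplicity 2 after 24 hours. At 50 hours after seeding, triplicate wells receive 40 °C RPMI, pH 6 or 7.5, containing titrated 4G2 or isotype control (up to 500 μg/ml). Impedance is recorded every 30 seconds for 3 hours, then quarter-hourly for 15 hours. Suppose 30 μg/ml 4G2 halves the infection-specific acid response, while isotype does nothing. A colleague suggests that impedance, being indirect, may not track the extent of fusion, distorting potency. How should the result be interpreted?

I start with what the electrodes sense. Current passes around and beneath adherent cells, so merging those cells into syncytia directly alters its paths. Acid, warm medium and infection can also change impedance, but the mock and pH 7.5 wells account for their separate effects. What remains needs both infection and acid, and is reduced by an antibody against the E protein fusion loop while the isotype does nothing. I find that hard to explain other than by E-mediated fusion.

Could the signal still be nonlinear enough to distort potency? Suppose half the signal really corresponded to 30% or 70% inhibition of fusion. With a dose-response slope near one, the true midpoint would move by roughly twofold. A tenfold error would require half the signal to correspond to about 10% or 90% inhibition. That would be severe saturation or a sharp threshold, and nothing described suggests either. Being indirect does not by itself imply such distortion.

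I would also expect a transient from adding 40 °C medium, but such small volumes cool within minutes, the controls share the disturbance, and the frequent readings let me separate it from the sustained response.

I would interpret the result as specific inhibition of dengue-induced cell fusion by 4G2, with a half-maximal concentration of about 30 μg/ml, roughly 200 nM IgG, in this assay. I would use the same analysis window across doses and report it as an impedance-derived fusion IC50, which need not equal the concentration that neutralises virions.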